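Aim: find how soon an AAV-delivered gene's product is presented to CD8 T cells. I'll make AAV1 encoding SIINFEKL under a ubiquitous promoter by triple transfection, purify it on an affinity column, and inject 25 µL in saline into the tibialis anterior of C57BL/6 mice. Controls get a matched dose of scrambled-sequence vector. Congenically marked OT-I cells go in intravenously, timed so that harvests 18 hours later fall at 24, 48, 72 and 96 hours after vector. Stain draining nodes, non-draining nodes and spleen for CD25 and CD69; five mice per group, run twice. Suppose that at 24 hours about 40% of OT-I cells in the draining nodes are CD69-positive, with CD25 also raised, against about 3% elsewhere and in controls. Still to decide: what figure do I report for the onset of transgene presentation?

CD69 rises within a few hours of antigen recognition, with CD25 following. Activation of 40% of OT-I cells, confined to draining nodes and absent with scrambled vector, therefore indicates local SIINFEKL presentation rather than general inflammation.

The peptide could conceivably have arrived ready-made. A ubiquitous promoter is active in the producer cells, OT-I cells are extremely sensitive, and the scrambled control would not reveal carryover. However, a free eight-residue peptide is rapidly destroyed by cytosolic and lysate peptidases, and the usual human producer cells have no H-2Kb to shelter it. Survivors would then have to persist through capsid affinity capture, washing and exchange into saline. As a rough illustration, even 1 nM in the 25 µL inoculum requires about 15 billion molecules, before dilution and degradation in tissue. A stable full-length protein could more credibly copurify, but this peptide is unlikely to. Expression within a day is the better explanation, since very little product is needed and presentation can long precede peak AAV expression. Pulsing H-2Kb cells briefly with the vector stock in the cold, washing, fixing and adding OT-I cells would provide an optional check.

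The sampling schedule sets the precision. Cells harvested at 24 hours were transferred at 6 hours and report encounters at some point in that interval, allowing for homing and marker induction. Presentation could have begun before they arrived, and there is no earlier negative harvest to provide a lower bound.

The figure to report is therefore "within 24 hours of injection, the earliest time examined", in the draining nodes, with about 40% of OT-I cells CD69-positive against a 3% background. This is an upper bound on onset for this minimal epitope. A sharper figure would require transferring OT-I cells before the vector and harvesting at, for example, 6, 12 and 18 hours.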